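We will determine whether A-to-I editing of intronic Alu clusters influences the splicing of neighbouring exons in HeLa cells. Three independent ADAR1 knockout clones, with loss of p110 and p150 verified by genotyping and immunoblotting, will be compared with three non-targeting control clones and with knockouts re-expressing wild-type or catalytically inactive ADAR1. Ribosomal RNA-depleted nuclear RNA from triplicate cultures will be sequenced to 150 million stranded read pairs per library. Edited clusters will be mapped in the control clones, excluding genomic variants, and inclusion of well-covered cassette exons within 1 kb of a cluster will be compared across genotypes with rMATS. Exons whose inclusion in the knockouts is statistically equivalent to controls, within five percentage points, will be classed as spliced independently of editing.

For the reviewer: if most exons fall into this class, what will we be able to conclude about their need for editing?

An unchanged exon is informative only to the extent that its transcripts differed in editing between controls and knockouts. Much of the design supports that comparison. Verifying loss of both isoforms excludes surviving nuclear p110, independent clones guard against clonal quirks, and deep nuclear sequencing should capture the introns. Requiring equivalence also prevents noisy exons from being counted as unaffected, provided that clones are the unit of replication.

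However, deleting an enzyme removes a modification only where no other enzyme supplies it. ADAR2 is also nuclear, acts on double-stranded RNA, and is left intact in these cells. I expect ADAR1 to account for most Alu editing in HeLa, but some clusters may remain edited, possibly at the sites that matter, although results differ between laboratories on how much Alu editing ADAR2 sustains. Because clusters are mapped only in controls, these would go unnoticed. Neither rescue would reveal them, since both vary only ADAR1.

The broader difficulty is how little editing there may be to lose. Removing a typical splicing factor affects most transcripts of its target gene, whereas most Alu adenosines are edited in only a small minority of molecules. Suppose that a decisive site is edited in 3% of transcripts and switches the exon completely in each. Abolishing that editing would move overall inclusion by three points, and the exon could be classed as independent although editing controls its fate wherever it occurs. A cluster can carry many edits in total while the relevant site is this rare, and greater depth will bring more such sites into the catalogue. A large unchanged class is therefore likely whether or not editing can influence these exons.

Where editing does disappear, the applicants can conclude with good confidence that it is not needed to maintain overall inclusion, within five points, in HeLa under these conditions. They cannot conclude that edited molecules are spliced like unedited ones.

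I recommend proceeding, with the class renamed as exons whose overall inclusion is insensitive to ADAR1 loss, and with two checks on the planned reads. The applicants should measure residual editing in the knockouts, reserving any claim that editing is dispensable for clusters that lose it. They should also report editing fractions in controls, treating sparsely edited clusters as uninformative about whether editing influences splicing.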